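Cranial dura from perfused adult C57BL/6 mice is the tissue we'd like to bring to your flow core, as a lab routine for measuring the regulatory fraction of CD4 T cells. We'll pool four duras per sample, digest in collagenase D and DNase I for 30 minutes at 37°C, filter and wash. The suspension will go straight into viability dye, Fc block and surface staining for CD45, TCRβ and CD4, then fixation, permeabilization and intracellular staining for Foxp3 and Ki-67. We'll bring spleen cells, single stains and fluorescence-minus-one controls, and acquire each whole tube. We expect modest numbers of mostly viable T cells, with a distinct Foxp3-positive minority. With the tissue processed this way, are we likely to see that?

I'll start with whether there are enough cells. An adult dura might yield one to a few hundred CD4 T cells, so four could leave roughly 300 to 1,000 after staining and washing losses. If about a tenth are regulatory, that gives 30 to 100 Foxp3-positive events. With 50 among 500, the counting error is around 1.3 percentage points on a fraction of 10%. That is enough to see and measure a minority, and they are acquiring whole tubes. Ki-67 within that minority will be coarser, but it isn't the main readout.

Could the digest strip the markers? Collagenase D has low tryptic activity, the exposure is only 30 minutes, and there is no dispase or trypsin in the mix. I expect CD4 and TCRβ to stay resolvable. Foxp3 is protected inside the cell, and the spleen will show whether nuclear staining has worked.

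There is no enrichment step, so I wonder about debris or exhausted reagents. Four duras amount to perhaps ten or twenty milligrams, with little of the myelin that burdens brain preparations. That load should sit within ordinary staining capacity, and the wash removes enzyme and released protein before the dye goes in. A gradient would mostly cost scarce cells.

Selective death would matter more. Damaged tissue releases NAD, which can trigger P2X7-mediated death of mouse regulatory T cells at 37°C. Ten milligrams at a few hundred micromolar holds about three nanomoles. If a tenth escapes into a millilitre or so, that makes roughly 0.3 micromolar, while tissue enzymes are also degrading it. Rapid, extensive killing generally needs micromolar levels or more. I can't assume perfect recovery, but this doesn't suggest that the population would vanish, or justify adding a blocker.

Finally, could other cells distort the gate? Perfusion removes most of the blood contribution. Dural macrophages are plentiful and autofluorescent, but Fc block, dead-cell exclusion and gating on both TCRβ and CD4 address them, with the fluorescence-minus-one controls helping to set the boundary.

I therefore expect modest numbers of mostly viable T cells with a distinct Foxp3-positive minority, probably tens to around a hundred events per pool. I'd have them bring the samples processed as planned.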